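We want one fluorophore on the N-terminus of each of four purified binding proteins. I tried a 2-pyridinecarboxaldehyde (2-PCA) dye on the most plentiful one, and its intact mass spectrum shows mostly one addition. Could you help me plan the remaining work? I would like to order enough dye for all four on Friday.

Hold the order. A 2-PCA is a sensible first candidate, but yield, site and stability depend on the protein–reagent pair. Persistent adducts can form away from both the N-terminus and lysines, though how often is unknown, so one addition does not establish position.

Screen each protein against several 2-PCAs and a triazolecarbaldehyde, recording intact masses before and after dialysis. Wherever multiple labeling persists, map the singly labeled fraction by tandem mass spectrometry or switch reagents. Follow label loss under dialysis at storage and working temperatures. For each protein, buy whatever leaves the most correctly placed single label when you need it.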